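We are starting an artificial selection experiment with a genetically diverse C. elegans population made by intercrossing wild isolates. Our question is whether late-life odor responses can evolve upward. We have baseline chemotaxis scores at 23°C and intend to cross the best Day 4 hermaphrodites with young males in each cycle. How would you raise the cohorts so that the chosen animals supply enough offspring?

Day 4 hermaphrodites leave few offspring even when mated, and brief, early FUdR treatment can increase that number. Give 25 µM from 48 to 72 hours after egg preparation, wash onto seeded, drug-free plates, then select and add Day 1 males at 144 hours. Treat your unselected control populations identically, since the drug could itself impose selection. Support for the pulse is limited, and your backgrounds may respond differently. First count viable offspring and fertile mothers in pulsed and untreated groups, both mated and unmated.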